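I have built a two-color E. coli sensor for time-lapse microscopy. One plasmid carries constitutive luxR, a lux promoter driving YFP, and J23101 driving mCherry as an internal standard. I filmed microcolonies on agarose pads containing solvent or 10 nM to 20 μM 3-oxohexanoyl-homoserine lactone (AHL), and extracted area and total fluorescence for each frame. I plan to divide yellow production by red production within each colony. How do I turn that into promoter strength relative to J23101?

Change the denominator first. Your internal standard shares a cell with LuxR, and LuxR plus AHL can repress J23101. Losing a fraction r of red production multiplies your ratio by 1/(1 − r), which could mean severalfold inflation at the top dose, even in healthy colonies.

1. Build a separate reference in which J23101 replaces the lux promoter ahead of YFP. Keep the junction, ribosome binding site and remaining plasmid unchanged.
2. Film it on solvent-only pads with identical imaging settings.
3. Using background-subtracted yellow fluorescence F, average S = (dF/dt)/area over exponential growth.
4. Divide the sensor's S at every dose by that single reference value. Report these Relative Promoter Units, noting that the reference had LuxR but no AHL.

Keep red as a diagnostic, with r = 1 − S(red, AHL)/S(red, solvent). Evidence for the repression is limited, so also test a LuxR-free version and a PlacIQ reporter with LuxR. If AHL leaves both steady while your red signal falls, the repression is specific. If PlacIQ falls too, suspect a global effect.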